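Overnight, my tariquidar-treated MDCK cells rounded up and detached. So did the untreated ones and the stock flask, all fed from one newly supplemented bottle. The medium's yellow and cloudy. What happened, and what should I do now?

That's almost certainly bacterial contamination from the newly supplemented bottle. Overnight cloudiness and acid medium are typical, and the dead untreated cells clear the tariquidar.

To confirm, look at a closed flask under phase contrast at 400x for tiny rods or cocci between the cells. Larger budding ovals would mean yeast, but the cleanup is the same. Set aside a sealed sample of the medium, then treat the cultures and bottle with bleach at 10% final volume for 30 minutes, or follow your local procedure. Don't attempt an antibiotic rescue. Clean the hood, incubator, water tray and water bath, and warn anyone sharing your reagents.

The source was probably a supplement or a slip while adding it. Quarantine the opened serum, glutamine and other additions, and incubate a little of each in fresh antibiotic-free medium at 37°C for two to three days, alongside the suspect medium and a fresh-medium control. If they all stay clear, suspect shared PBS, trypsin or the pipette controller.

Meanwhile, thaw a new vial using unopened reagents, and allow two or three passages before repeating the experiment. If you have none frozen, get a replacement and test it for mycoplasma. In future, incubate a few millilitres of each new bottle for 48 hours before use, and keep the stock flask on a separate bottle.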